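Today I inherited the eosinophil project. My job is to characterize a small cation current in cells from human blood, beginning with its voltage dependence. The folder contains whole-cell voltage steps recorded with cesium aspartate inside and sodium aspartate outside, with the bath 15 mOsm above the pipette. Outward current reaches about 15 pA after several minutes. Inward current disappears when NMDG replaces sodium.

The NMDG result only identifies the inward carrier. Outward current could be cesium leaving or aspartate entering, and its slow arrival worries me. In neutrophils, dialysis opens swelling-activated anion channels even while the cell shrinks, so our extra 15 mOsm is no assurance. Even gluconate gets through, and I cannot assume aspartate does better.

I need either a blocker or a recording that avoids dialysis. I will start with amphotericin perforated patch and, if the cation current appears there, see whether it tolerates 100 µM NPPB. If so, my conventional recordings will have NPPB present throughout, gluconate on both sides and pipette ionic strength around 150 mM.

Eosinophils may behave differently, and the neutrophil evidence is modest, so I will watch pilots from break-in onward. A growing outward component with instant activation, no tails and sag above +90 mV would be suspicious, though missing sag would settle nothing. Then I will switch to a chloride bath at equal free divalents, correcting junction potentials. If outward current increases, my block is incomplete.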